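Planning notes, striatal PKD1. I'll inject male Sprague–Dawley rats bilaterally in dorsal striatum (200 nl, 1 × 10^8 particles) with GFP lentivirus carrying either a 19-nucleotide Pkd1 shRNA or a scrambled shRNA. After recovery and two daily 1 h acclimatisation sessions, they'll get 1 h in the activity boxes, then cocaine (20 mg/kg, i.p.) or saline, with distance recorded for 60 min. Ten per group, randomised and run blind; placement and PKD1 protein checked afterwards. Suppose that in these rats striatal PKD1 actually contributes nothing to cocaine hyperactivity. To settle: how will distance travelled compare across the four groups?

The activity boxes register movement across the floor, whatever its cause. After acclimatisation and a further hour of habituation, saline-treated rats should move little beyond a brief response to injection. Cocaine at 20 mg/kg blocks dopamine uptake throughout the dorsal and ventral striatum and should raise distance substantially. If striatal PKD1 contributes nothing, even efficient knockdown leaves that response intact, so a difference between viruses would need another source.

One candidate is the hairpin itself. It could repress unintended transcripts through its seed sequence or be toxic in a way that the scrambled sequence is not, and confirming PKD1 loss would exclude neither. To change distance appreciably, however, it would have to strongly disturb a relevant pathway or injure a substantial population of neurons. Seed-mediated repression is usually modest, lentivirus generally delivers few copies per cell, and 200 nl reaches only a small part of the rat dorsal striatum, sparing the accumbens, which drives much of the locomotor response. Such an effect is possible but unlikely. It would merit a second hairpin or a rescue if a difference appeared.

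Needle damage, inflammation and GFP expression could also affect movement. These should be small after recovery and are shared by all four groups, so they should neither separate the viruses nor hide the large cocaine effect.

The expected result is two low, similar saline groups and two high, similar cocaine groups, with cocaine raising distance roughly severalfold. The Pkd1 shRNA and scrambled groups should differ only by sampling variation, giving a clear drug effect with no virus effect or virus-by-drug interaction, even though PKD1 protein is reduced at the injection site.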